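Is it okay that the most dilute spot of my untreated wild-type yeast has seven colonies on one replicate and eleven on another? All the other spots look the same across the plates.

Yes, that's fine. Counts that small vary by chance, and with an average of nine you'd expect a spread of about three either way. With the other spots matching, carry on and treat the replicates as agreeing.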